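A little of the surfactant Silwet helps bacteria carry reporter genes into cotton seedlings. It also turns up the plant's wound-responsive transcription, so a promoter that seems naturally busy may be answering the inoculation.

Cell biologists stall ribosomes with drugs to hold their partners in place. A long, heavy dose can instead reduce a partner's association, probably because the cell reacts by halting the start of translation. In both cases, preparation changes the activity being measured.

**Exercise.**

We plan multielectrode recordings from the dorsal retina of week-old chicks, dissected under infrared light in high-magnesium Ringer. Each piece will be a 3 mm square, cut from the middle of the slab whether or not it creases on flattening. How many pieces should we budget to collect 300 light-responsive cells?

**Solution.** The budget assumes that living tissue ignores its preparation, yet cells can react before measurement begins. Here cutting takes the place of the surfactant or drug. In chick retina, corners tend to start spreading depression, a travelling wave of depolarisation, even in raised magnesium. One corner can suppress a whole piece, so these squares would probably understate the attainable yield and inflate the number of animals requested.

Fix the dissection before the budget. Cut pieces 2–3 mm across from retina that has never folded, going smaller if necessary, and round every corner. The benefit is observed in practice but unquantified, so pilot a few rounded pieces and divide 300 by their mean yield, counting failures too.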